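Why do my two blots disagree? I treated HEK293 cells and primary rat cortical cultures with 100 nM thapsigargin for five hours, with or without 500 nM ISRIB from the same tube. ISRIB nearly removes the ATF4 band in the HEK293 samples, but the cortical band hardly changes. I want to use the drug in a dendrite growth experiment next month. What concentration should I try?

Keep 500 nM until you have measured protein synthesis. Your HEK293 blot shows that the stock is good. In rat cortical neurons, this treatment can bring back part of general translation while ATF4 stays high, so the band alone cannot tell you whether the dose works. The reason is unknown and other labs report mixed results, so test it in your hands.

Set up vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus the PERK inhibitor GSK2606414 at 2 µM. After five hours, pulse with 50 µM homopropargylglycine in methionine-free medium for 30 minutes. Attach a fluorophore by click chemistry and measure MAP2-positive cells, including a cycloheximide control.

Stain sister coverslips for ATF4 and MAP2. Expect ISRIB to dim non-neuronal nuclei much more than neuronal ones, and the PERK inhibitor to dim both.

Then work out (thapsigargin − thapsigargin with drug)/(thapsigargin − vehicle) for each measurement. A clearly positive value for translation beside a value near zero for ATF4 means ISRIB is acting selectively. Do not simply switch to the PERK inhibitor for your dendrite work, since removing ATF4 makes it a different experiment.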